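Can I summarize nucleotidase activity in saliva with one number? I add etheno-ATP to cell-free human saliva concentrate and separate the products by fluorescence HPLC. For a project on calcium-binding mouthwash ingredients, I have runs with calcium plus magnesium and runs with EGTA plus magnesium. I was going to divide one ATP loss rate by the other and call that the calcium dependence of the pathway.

Every run you describe starts from ATP, so ADP removal is never observed alone. Those steps can diverge. In bladder lamina propria's released enzymes, chelating calcium with magnesium present accelerates the first and blocks the second, leaving extra ADP. NTPDase1's prominence there would never suggest that.

Saliva may differ, and published findings are inconsistent. Check by adding reactions that start from 2 µM etheno-ADP in both buffers, with matched handling and enzyme-free controls. Plot 100 × substrate / total etheno-purines over an hour, and report one rate ratio for ATP and another for ADP.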